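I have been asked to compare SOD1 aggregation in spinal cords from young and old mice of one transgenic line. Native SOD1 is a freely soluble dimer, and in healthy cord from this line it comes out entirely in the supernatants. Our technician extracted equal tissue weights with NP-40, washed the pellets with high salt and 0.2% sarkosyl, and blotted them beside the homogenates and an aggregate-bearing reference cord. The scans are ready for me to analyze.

Before I measure anything, I should ask what besides aggregation could put SOD1 in these pellets. Washes this gentle leave actin behind, probably with its partners attached. For a cytoskeleton-binding target, the band can therefore be mostly working protein, and it can shrink even as aggregates accumulate. Such a target would need a harsher preparation, shown to clear actin while keeping a known aggregate.

Here, though, the native protein is soluble and healthy cord leaves none in the pellet. There is no normal insoluble pool whose loss could hide a gain. Harsher washing would use up tissue and might discard real aggregates, so the existing preparation is the one to use.

I will quantify the bands with the ages concealed, using exposures in the linear range and checking that the reference cord gave its expected signal. For each mouse, I will divide pellet SOD1 by homogenate SOD1, allowing for the share of each fraction loaded. Then I will compare the ages with the animal as the unit, and read a larger insoluble share as more aggregation.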